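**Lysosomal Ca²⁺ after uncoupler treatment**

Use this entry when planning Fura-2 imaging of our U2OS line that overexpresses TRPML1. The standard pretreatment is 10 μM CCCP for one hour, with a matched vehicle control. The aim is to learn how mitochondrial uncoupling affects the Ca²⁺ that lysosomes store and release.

1. Test both GPN and ML-SA1. One cannot substitute for the other, because this pretreatment weakens the GPN response and strengthens the ML-SA1 peak.
2. Use separate sister coverslips, because either probe depletes the store.
3. Image in Ca²⁺-free solution with 1 mM EGTA to prevent influx.
4. Never equate the agonist peak with store size. Its growth likely comes from oxidant-sensitized channels.
5. Report both responses without declaring a TRPML1 leak, since Ca²⁺ loss by another route can produce the same pattern.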